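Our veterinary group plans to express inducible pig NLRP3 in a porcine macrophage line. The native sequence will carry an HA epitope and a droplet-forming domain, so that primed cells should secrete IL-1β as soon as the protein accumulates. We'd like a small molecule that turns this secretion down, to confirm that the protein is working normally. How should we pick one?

Start from how your switch works: it compels the protein to aggregate. Inhibitors that rely on maintaining a dormant shape may falter there, since aggregation can itself disturb that shape.

MCC950, the customary choice, relies on closed NACHT, so your droplets might defeat it and lead you to discard a sound construct. In mouse macrophages, wild-type NLRP3 clustered into spontaneous activity can resist it even when dosed before expression, probably through such loosening. NACHT is still in use, and other inhibitors work. For pig NLRP3, this is only grounds for checking.

Choose by comparison, then. Try MCC950 at 0.1–10 µM, oridonin at 0.5–2.5 µM and CY-09 at 1.5–6 µM, treating these mouse ranges as provisional. Add each 30 minutes before priming and induction. Confirm that each inhibits nigericin-stimulated, unfused pig NLRP3, and keep one that suppresses your fusion while sparing a trimerized pyrin domain.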